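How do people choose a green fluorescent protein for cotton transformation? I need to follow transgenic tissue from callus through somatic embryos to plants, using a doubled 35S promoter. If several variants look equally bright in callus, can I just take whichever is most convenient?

No, because equally bright callus can give very different embryos. In YZ1 with pK7WG2.0 and your promoter, G3GFP becomes pale in four-month embryos while sfGFP and Clover stay bright, so the promoter has not simply shut down at that stage. The culprit may be the variant or silencing in particular lines. For an untested protein or another cultivar, follow several independent lines through differentiation before relying on the signal. Otherwise, choose sfGFP or Clover and take several lines on to plants.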